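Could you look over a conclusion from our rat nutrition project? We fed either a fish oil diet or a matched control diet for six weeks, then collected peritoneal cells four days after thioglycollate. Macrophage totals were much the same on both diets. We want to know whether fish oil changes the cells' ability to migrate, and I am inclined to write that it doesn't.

Totals like these arise from days of arrivals minus losses, so slower movement in both directions could plausibly leave them unchanged. Before concluding, randomize rats on each diet to intraperitoneal LPS or vehicle on day 4, and count lavage macrophages four hours afterward. This approach comes from mice, so first pilot a dose that clearly lowers counts in control rats. Compare LPS/vehicle ratios through the diet-by-treatment interaction on log counts. A higher ratio with fish oil suggests impaired exit. Whatever you find, also compare basal and MCP-1-stimulated transwell migration using LPS-free cells.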